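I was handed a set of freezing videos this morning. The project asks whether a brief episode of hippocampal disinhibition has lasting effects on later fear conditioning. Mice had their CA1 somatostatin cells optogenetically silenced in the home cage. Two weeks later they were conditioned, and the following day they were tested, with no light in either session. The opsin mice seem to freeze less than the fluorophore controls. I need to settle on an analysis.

Could I be missing a hidden memory? That worry arises when silencing accompanies shocks and becomes necessary for retrieval. I would then repeat it, off-on-off, in counterbalanced novel and training contexts, checking for myself because labs report mixed outcomes.

But this silencing ended two weeks before any shock, so it was never paired with learning. I will score the ordinary test blind, calculate each mouse's percent time frozen, and compare groups, checking baseline movement and shock responses. I can report a reliable reduction as weaker conditioned freezing following the earlier treatment.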